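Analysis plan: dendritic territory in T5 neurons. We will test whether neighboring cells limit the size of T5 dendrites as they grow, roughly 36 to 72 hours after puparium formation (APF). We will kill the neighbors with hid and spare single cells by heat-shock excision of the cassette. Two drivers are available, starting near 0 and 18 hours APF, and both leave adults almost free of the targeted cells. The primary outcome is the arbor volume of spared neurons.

We will select the primary driver by its loss during growth. Hid accumulation, death and clearance can take days, so the later driver may leave about half the membrane signal at 72 hours despite nearly complete adult ablation. That material could still restrain dendrites. This estimate rests on few brains of one cell type, so we will measure our own.

We will coexpress membrane GFP with hid and image ablated and control brains at 36, 54 and 72 hours APF and in adults. At matched region and depth, we will calculate R = mean GFP / mean neuropil counterstain for each brain. Loss will be 1 − mean R(ablated) / mean R(control), using controls of the same stage.

The primary driver will be the one leaving the least signal during growth while preserving neuropil layers and input targeting. Heat shocks will fall after the cells emerge and before driver onset.

Larger arbors with earlier removal would suggest that lingering neighbors masked the effect. Unchanged features will support independence only for stages when neighbors were largely gone.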